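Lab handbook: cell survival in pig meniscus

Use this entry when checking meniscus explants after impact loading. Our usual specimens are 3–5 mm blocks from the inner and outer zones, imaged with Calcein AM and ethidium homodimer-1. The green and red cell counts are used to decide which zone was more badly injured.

1. Stain fresh meniscus from every zone alongside killed tissue. Only live controls reveal calcein missing living cells while ethidium keeps working.
2. Require above roughly 85% viability, calculated as 100 × green/(green + red). Small blocks guarantee nothing: healthy disc annulus can read a few percent undigested and about 90% digested.
3. If fresh tissue fails, pretreat all blocks with Collagenase P (1 mg/mL, 1 hour, 37°C) to improve dye access.
4. Recheck both controls, and confirm that digestion preserves dead cell counts, because this recipe comes from limited disc work.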